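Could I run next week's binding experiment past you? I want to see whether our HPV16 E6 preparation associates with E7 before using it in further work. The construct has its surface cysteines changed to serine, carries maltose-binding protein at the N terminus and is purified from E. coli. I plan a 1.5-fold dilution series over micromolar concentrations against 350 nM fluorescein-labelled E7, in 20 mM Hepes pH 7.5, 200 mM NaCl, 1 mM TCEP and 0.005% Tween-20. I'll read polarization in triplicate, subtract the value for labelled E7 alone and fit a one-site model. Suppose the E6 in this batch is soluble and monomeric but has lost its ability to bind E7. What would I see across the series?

Polarization reports how quickly the fluorescein reorients during its excited lifetime. Binding of a roughly 60 kDa MBP-E6 fusion would slow labelled E7 and raise the reading. If E6 cannot bind, E7 should tumble as it does alone, unless something else in the titration affects it.

The first candidate is the maltose-binding protein, which rises in concentration along with E6. Its size matters only if it actually binds the probe. To produce a convincing curve, it would need an affinity for E7 or fluorescein within or near the micromolar range tested. MBP is generally an inert partner in such assays, and 200 mM NaCl and Tween-20 discourage weak electrostatic and hydrophobic sticking. TCEP suppresses disulfide-linked complexes, and the stated monomeric condition excludes aggregates that might trap the probe. Appreciable binding through the tag is therefore unlikely. An MBP-only titration would be a useful specificity check for a positive result, but there is no reason to predict a signal from it.

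The second candidate is viscosity. Even 50 µM fusion protein is only about 3 mg/ml, which would raise viscosity by roughly 1 to 2%. That would shift polarization by around a couple of millipolarization units at most, far less than the tens typical of a useful binding response.

The expected result is an essentially flat series. Raw polarization will stay near the value for 350 nM labelled E7 alone, and the subtracted values will scatter around zero, perhaps with a slight drift at the highest concentrations. There will be no saturating transition, so the one-site fit will fail or return a near-zero amplitude with an unconstrained dissociation constant, which should not be reported. This would show no detectable binding over the tested range. Attributing it specifically to this E6 batch would require a known active preparation to give a curve with the same E7.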